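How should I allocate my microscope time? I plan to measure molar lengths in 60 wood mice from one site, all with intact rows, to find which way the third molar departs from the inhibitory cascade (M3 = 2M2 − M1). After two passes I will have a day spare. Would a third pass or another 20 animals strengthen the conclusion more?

Most people would ask about sample size, but 60 intact rows already clears the 40–50 needed even for variance tests. Notice instead that both options repeat one kind of measurement. That shrinks the interval while leaving its dependence on the setup untested. Similarly, a drug can convincingly seem to slow aging in one cohort and not the next, probably because fitted parameters trade off as husbandry shifts death times.

What you are holding constant is length as the definition of size. More of it could make you very sure of a "large" third molar that is actually small in area.

That reversal does occur on identical teeth, although it is documented in only one species, and neither measure is known to be better. Spend the day on replicated maximum widths for the same 60 mice. Estimate area as length times width, then calculate D = (M3 − 2M2 + M1)/M1 by both length and area. Bootstrap a 95% interval for each mean, and report each direction with its measure.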